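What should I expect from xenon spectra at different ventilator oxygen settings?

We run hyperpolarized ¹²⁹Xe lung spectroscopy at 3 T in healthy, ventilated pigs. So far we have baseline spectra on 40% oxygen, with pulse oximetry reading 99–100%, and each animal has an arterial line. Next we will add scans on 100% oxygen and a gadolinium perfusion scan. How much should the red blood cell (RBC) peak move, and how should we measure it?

Your animals are pigs, and their arterial blood is already saturated. The human calibration, in which the RBC shift rises with saturation, would predict almost no change. In pigs, however, the shift falls as oxygenation rises, and it appears to keep falling beyond full saturation. Expect a drop of about 2 ppm, and calibrate it against arterial oxygen pressure (PaO₂).

1. Plan with RBC shift ≈ 208.8 − 0.01 × (PaO₂ − 180), in ppm, for roughly 180 to 390 mmHg. Expect the RBC line to broaden by about 10 Hz and the RBC-to-membrane signal ratio to grow by about 20%.
2. Keep lung inflation constant, wait about 20 minutes at each setting, and measure PaO₂ just before scanning. Randomize the order or return to baseline. Give the gadolinium last, since it could confound the shifts.
3. Fit in the time domain, using Lorentzian gas and RBC lines and a Voigt membrane line. Take starting values from your own averaged spectrum, because bounds built around the human 218 ppm can exclude the pig peak.
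4. Report the RBC-membrane separation along with gas-referenced shifts. The membrane should stay near 197 ppm, moving only about 0.1 ppm, while the separation narrows from about 12 to 10 ppm. If both peaks move equally, suspect the reference.
5. Regress the shift on measured PaO₂. This step matters most, because saturation cannot distinguish your settings. Include intermediate oxygen levels to test curvature, and try shift = a − b × ln(PaO₂) if you extend into hypoxia.
6. If you later predict PaO₂ from spectra, keep linewidth and its interaction with shift only if they help in held-out animals. Compare matching lobes, since both quantities vary regionally.

The evidence is thin, so check these planning figures in your own animals. Regional oxygen maps calibrated against systemic arterial blood remain unvalidated, and the calibration should not be transferred to humans, other species or diseased lungs.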